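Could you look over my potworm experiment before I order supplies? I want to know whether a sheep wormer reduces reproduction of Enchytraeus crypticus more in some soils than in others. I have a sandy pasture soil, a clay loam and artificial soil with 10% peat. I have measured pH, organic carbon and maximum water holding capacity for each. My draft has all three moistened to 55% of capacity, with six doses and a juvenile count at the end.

Change the watering so that the soils share one matric potential, or suction. Fine pores grip water tightly, so although 40–60% of capacity suits artificial soil, a fine soil can sit near −1,600 hPa even at 60%. You could mistake drought stress for greater drug sensitivity.

1. Pack triplicates as in your vessels, record dry bulk density, and saturate them.
2. Measure equilibrium water contents from pF 0 to at least 2.5 with a suction table and pressure plate, where pF = log10(suction in hPa). Fit a retention curve for each soil.
3. Adopt the artificial soil's pF at 55% of capacity, probably about 1.6 (−40 hPa).
4. Multiply each soil's volumetric content at that pF by water density/dry bulk density to get grams of water per gram. Field soils may need 65–80% of capacity.
5. Dose the soil while fairly dry, then top up each vessel without stirring, counting existing water and dosing solution.

This target rests on limited earthworm evidence, so first check that undosed potworms breed well in every soil. Carbon and pH may still alter toxicity.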